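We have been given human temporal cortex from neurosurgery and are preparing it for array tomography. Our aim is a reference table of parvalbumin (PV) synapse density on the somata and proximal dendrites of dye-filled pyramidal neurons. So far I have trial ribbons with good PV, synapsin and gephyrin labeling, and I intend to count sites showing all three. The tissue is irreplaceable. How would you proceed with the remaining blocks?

Add GABA-A receptor α1, and define a synapse as a synapsin-positive PV terminal apposed to that subunit on your neuron. Keep gephyrin purely descriptive. Demanding it loses up to about a third of somatic PV synapses in mice, against around a tenth on dendrites, which would tilt your table toward dendrites.

Those estimates come from few animals and may not transfer to humans. Reserve tissue for correlative electron microscopy, and determine how often the receptor rule misses real synapses in each compartment. Correct each density separately, after removing chance appositions.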